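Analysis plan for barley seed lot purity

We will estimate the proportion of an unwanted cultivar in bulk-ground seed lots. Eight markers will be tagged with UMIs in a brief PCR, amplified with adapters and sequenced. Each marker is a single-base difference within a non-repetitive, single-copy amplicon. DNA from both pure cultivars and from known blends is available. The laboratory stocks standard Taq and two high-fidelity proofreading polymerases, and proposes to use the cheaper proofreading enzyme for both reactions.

The polymerase will be selected on fidelity and cost, as proposed. Had the markers been microsatellites, we would have compared barcoding enzymes directly, because repeat slippage can differ between enzymes with similar specifications and persist through consensus. These markers are single-base differences in non-repetitive sequence. The relevant polymerase error is therefore a substitution, for which fidelity is an appropriate guide, and no stutter screen is planned.

Reads will be assigned to markers and grouped by UMI. Families with fewer than three reads will be discarded, and each remaining family will contribute one consensus call. For each marker, the off-type fraction will be the number of families carrying the unwanted cultivar's base divided by all families called at that position.

Pure cultivar DNA will establish the background at each marker, and the known blends will establish recovery and the limit of quantification. For each lot, we will report the median fraction across markers, together with its range and the family counts. Lots indistinguishable from background will be reported as below the detection limit.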